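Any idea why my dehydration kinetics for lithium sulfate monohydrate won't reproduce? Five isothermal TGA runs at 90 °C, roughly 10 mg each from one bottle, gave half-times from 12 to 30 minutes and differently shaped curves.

The likeliest cause is that each 10 mg portion contains a different mix of crystal sizes and surface damage. This dehydration starts at surface defects and advances inwards, so a few large grains or a little dust can change both the half-time and the curve shape.

Gently crush about a gram, sieve it to a narrow fraction such as 63 to 90 µm, and mix well. Keep it for a few days at room temperature and around 50% relative humidity so that every portion has the same history. Spread 3 to 5 mg, matched between runs, thinly in the same open pan.

The next suspect is water vapour, which strongly affects the rate at 90 °C. Use dry nitrogen at a fixed 50 to 100 mL/min, with the same short purge after every loading. The third is reaction during warm-up, so always start from the same furnace temperature, use the same ramp and define time zero consistently. If more than about 5% of the water leaves before the temperature settles, drop to 80 °C.

Your existing curves may separate these. Varying induction periods suggest nucleation differences, bumps in the derivative suggest individual crystals, and a fast start with a long tail suggests mixed sizes. A trend with run order or day points to humidity or a warm furnace. Also check that each run approaches 14.1% loss, since a shortfall means incomplete reaction or prior dehydration, while an excess suggests damp material.

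Then run the sieved fraction in triplicate, aiming for half-times within 5 to 10%. If they still scatter, compare the sample temperature traces and check the purge line for leaks. If those are sound, recrystallise a fresh batch from water and sieve that. Report the size fraction, mass and flow with your results, because the rate constants will be specific to them.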